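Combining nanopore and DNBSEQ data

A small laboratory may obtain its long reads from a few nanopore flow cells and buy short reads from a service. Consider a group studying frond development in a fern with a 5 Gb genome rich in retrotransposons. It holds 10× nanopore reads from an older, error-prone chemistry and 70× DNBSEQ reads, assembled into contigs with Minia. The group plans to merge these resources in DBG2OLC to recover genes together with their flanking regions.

Common practice is to load the complete contig set, which can shorten and fragment the final assembly. Whatever the instrument, DBG2OLC recognises overlapping long reads by the contigs they share. A contig representing many retrotransposon copies therefore suggests false overlaps, while poorly covered or very short contigs give unreliable signals.

Begin by plotting the abundance Minia reports for each contig against its length. Long contigs concentrate at the single-copy value, which lies below sequencing coverage because it counts k-mers. Accept contigs from about half to one and a half times this value, provided they exceed about 300 bp. For heterozygous material, test a more lenient lower limit.

Be prepared to reject the great majority of contigs and a third or more of their sequence. Rejected regions can re-enter through the nanopore reads. Use the accepted set for both assembly and consensus, then polish with short reads.

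The benefit has not been widely tested. Assemble the complete set under the same parameters, recomputing compressed reads with `LD 0`, and weigh N50 and total length alongside BUSCO and short-read alignments.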